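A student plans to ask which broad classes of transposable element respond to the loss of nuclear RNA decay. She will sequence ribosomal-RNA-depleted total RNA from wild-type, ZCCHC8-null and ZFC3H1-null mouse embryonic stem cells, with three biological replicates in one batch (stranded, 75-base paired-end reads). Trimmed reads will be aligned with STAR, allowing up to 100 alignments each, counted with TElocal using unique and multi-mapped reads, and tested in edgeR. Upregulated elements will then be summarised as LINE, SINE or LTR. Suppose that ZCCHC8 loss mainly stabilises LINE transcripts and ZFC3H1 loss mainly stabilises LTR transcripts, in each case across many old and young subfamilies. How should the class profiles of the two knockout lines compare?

Short reads from young, near-identical repeats often fit many copies, so TElocal may credit the wrong locus. To distort this comparison, however, reads would have to move between classes. LINE and LTR sequences are very different, so a misplaced LINE read almost always lands on another LINE. Older, divergent copies also supply uniquely mapping reads, and all three genotypes share the same analysis. The ambiguity therefore affects individual loci and exact counts, while preserving the broad pattern.

The two profiles should clearly differ. Relative to wild type, upregulated elements will be predominantly LINEs in ZCCHC8-null cells and predominantly LTR elements in ZFC3H1-null cells.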